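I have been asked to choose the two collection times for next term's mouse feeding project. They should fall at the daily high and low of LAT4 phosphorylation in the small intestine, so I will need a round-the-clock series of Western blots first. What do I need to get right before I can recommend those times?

Above all, I should isolate washed villi at 0–4°C, with protease and phosphatase inhibitors at collection and lysis. LAT4 in scraped mucosa can be too degraded to blot, which would leave me no curve to choose from. Villi give blots that can resolve daily changes.

I'll wash opened pieces three times in calcium- and magnesium-free PBS, rotate them for 30 minutes with 2 mM EDTA, and release villi by inversion in fresh PBS. After blotting their membranes, I'll pick the times with the highest and lowest ratios of phosphorylated to total LAT4.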